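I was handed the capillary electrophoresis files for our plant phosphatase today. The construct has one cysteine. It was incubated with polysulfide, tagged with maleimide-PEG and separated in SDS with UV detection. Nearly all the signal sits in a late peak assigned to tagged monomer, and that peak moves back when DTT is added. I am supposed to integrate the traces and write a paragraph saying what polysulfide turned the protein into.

Both traces show protein that has already met maleimide, and I need to know what it was beforehand. Polysulfide can join two subunits, probably through a sulfur chain, and tagging can split that dimer into monomers whose PEG comes off with DTT. I could get these same peaks from a tube that held no monomer at all. Using a capillary changes nothing, because the cleavage precedes injection.

I will divide a fresh reaction into untagged, tagged, and tagged-then-reduced portions. I must also drop the kit's reducing agent and heating step. From the untagged trace I will calculate dimer/(dimer + monomer), using peak areas divided by migration times.

If that trace shows only monomer, I can argue for a persulfide or longer chain. If it shows dimer that disappears on tagging, I will report a probable labile bridge. A copper-oxidized control cannot settle this, since ordinary disulfides survive tagging.

This behavior is known only from qualitative gels of one repressor, so our phosphatase may differ. For now my paragraph will say "a DTT-reversible adduct, consistent with a persulfide or a labile sulfur bridge."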